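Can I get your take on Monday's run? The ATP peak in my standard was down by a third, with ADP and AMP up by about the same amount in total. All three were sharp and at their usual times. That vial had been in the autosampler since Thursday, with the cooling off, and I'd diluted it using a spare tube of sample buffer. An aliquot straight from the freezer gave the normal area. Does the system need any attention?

No, the system sounds fine. Sharp peaks at the usual times and a normal fresh aliquot clear the instrument, and the matching rise in ADP and AMP shows that ATP hydrolysed in the vial. A third is a lot for four days in clean, neutral solution, so I'd suspect phosphatase or microbial contamination in the spare buffer, or possibly low pH or divalent metals.

1. Discard that standard and dilute frozen aliquots daily in fresh buffer near pH 7.
2. Keep the autosampler at 4 °C.
3. Recalculate anything calibrated against that vial, and rerun any samples that sat beside it from frozen portions.

If real samples went into the spare buffer, compare ATP left overnight at room temperature in spare and fresh buffer. Faster loss in the spare would put those samples in doubt too.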